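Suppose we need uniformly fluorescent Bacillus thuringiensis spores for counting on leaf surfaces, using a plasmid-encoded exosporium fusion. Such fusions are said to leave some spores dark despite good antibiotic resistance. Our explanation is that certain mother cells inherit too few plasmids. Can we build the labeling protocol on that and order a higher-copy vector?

Raising copy number is the natural first move, but your explanation is unproven. High dosage might instead impair assembly. The effect is known in Bacillus anthracis Sterne, so check your species.

1. Select a few hundred spores in brightfield and score fluorescence against untagged spores, because resistance does not establish labeling.
2. Plate that batch without antibiotic and patch onto selective plates to measure marker loss.
3. Keep a plasmid that labels nearly everything, and improve maintenance if dark and sensitive fractions match.
4. When dark spores clearly outnumber sensitive ones, integrate one dimmer chromosomal copy and recount.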